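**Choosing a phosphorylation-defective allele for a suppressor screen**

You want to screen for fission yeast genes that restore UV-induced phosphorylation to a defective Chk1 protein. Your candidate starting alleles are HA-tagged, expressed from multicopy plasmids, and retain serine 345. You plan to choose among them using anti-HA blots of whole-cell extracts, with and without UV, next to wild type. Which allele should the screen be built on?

Picking an allele just because it fails to shift could commit the screen to restoring phosphorylation that was never absent. A multicopy mutant can carry UV-induced phosphate and still look unshifted on a membrane where wild type clearly moves.

**Action.** Set aside candidates with a clear induced shift, since they are phosphorylated. For the rest, plus wild type and S345A, collect untreated cells and cells given 100 J/m². Lyse with phosphatase inhibitors and immunoprecipitate with anti-HA from a full 10 mg of protein per sample. Divide each eluate between two 8% gels, probing one blot for phospho-S345 and the other for HA.

**Interpretation.** An induced phospho-S345 band that recurs and is missing from S345A disqualifies a candidate as a negative starting point, however dim the band is. Low recovery or a failed control calls for another attempt.

**Selection.** Choose an allele that stays blank with Chk1 recovery comparable to that of a strongly responding wild type. Describe it as having "no detectable S345 phosphorylation," and test its suppressors with the same assay.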